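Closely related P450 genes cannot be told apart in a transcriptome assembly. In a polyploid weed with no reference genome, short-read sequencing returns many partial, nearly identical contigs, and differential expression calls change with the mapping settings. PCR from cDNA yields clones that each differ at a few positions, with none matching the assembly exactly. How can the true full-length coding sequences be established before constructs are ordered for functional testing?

Use long reads that cover each transcript in one piece. My choice would be PacBio HiFi sequencing of cDNA amplicons from one plant with the phenotype. Place primers in conserved UTR sequence, using RACE if ends are missing, and barcode two independent reverse transcriptions and PCRs.

The mismatches probably have three sources:

- The assembler has merged real homoeologues, paralogues and alleles, so your clones may be more accurate than the contigs. Resolve reads into exact variants, since clustering at 99% would merge them again.
- Polymerase errors create changes unique to single clones. Use a proofreading enzyme such as Q5.
- PCR chimeras join blocks from different copies. Keep to about 20 to 25 cycles, with little template and generous extension times.

Aligning your existing clones is the quickest check, because real variants recur in linked sets. Order only sequences recovered end to end in both independent reactions, with an intact reading frame and short-read support at the variable sites.

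If primers might miss copies, use Iso-Seq on the expressing tissue. On a tight budget, Sanger sequence 24 to 48 clones per target across both reactions.

Finally, replace the partial contigs with verified sequences and requantify with Salmon, grouping copies that remain indistinguishable. Translate everything before ordering, since variants encoding the same protein need only one construct.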